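"It stayed in the water, so it has no lipid anchor." That reading of a detergent separation can be wrong. Anchored proteins normally move into the detergent, but aggregated ones partly stay behind until unfolded, probably because their lipid is enclosed. Any test that relies on one exposed feature can overlook tightly associated molecules.

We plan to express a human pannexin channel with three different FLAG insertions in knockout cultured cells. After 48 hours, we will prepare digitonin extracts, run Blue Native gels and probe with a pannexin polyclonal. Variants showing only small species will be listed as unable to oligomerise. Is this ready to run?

Here too, association could hide the feature being detected.

| Anchor test | Channel blot |
|---|---|
| Lipid | Epitopes |
| Detergent | Antibody |
| Aggregate | Oligomer |
| Falsely "unanchored" | Falsely "unassembled" |

The list could therefore overstate defects. With tagged bacterial porins, a polyclonal can reveal a small species yet miss the complete complex, and anti-tag detection can also fail, possibly through masking. For pannexin this is a suspicion to check. Unfolding first would destroy the oligomer, so revise the plan differently:

- Probe duplicate native blots of one extract with the polyclonal and anti-FLAG, titrating each.
- Record channel currents, with wild-type and knockout controls.
- List a variant as impaired only if both probes show exclusively smaller forms and its currents change accordingly.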